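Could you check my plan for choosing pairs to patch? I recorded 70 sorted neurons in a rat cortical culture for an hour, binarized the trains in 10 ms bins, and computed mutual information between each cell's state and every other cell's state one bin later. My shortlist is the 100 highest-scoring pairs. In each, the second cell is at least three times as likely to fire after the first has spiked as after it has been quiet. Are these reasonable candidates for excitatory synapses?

Ranking by lagged mutual information is the usual approach, and its flaw is that it also rewards a spike that predicts silence. That matters when anticorrelated pairs, which are mostly unconnected, crowd the top scores and need discarding. In every pair on your shortlist, however, a spike raises the partner's chance of firing. All the correlations are therefore positive, and filtering by sign would remove nothing.

Go ahead with your ranking. Start at the top, stimulate each proposed source, and look for a short-latency excitatory response in its partner to confirm the synapse.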